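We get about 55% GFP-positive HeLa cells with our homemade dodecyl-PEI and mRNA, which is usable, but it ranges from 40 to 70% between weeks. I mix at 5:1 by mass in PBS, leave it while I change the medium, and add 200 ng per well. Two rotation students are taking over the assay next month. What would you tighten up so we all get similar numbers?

I'd tighten the mixing step first. PEI complexes tend to keep growing in PBS, so however long your medium change takes affects particle size and delivery. Change the medium first, then mix and use a timer.

Compare 5, 15 and 30 minutes on one plate, in PBS and in 20 mM HEPES with 5% glucose, pH 7.4. Low salt usually makes timing more forgiving but can lower expression, so keep PBS if a fixed wait works well. Include 10:1 too, checking viability and, if you can, size by DLS. With alkylated PEI, 5:1 may bind all the RNA yet still form clumps that settle onto cells, so more polymer may give steadier, if dimmer, expression. Then write down the volumes, concentrations and mixing method, such as adding polymer to an equal volume of RNA and immediately pipetting ten times. Make one master mix, with no pipetting below 2 µL.

Cells are the next likely source of variation. Seed a counted number the day before, aiming for about 70% confluence, and keep to one serum lot and a window of about ten passages. Make single-use aliquots of both mRNA and polymer, checking that the polymer is fully dissolved, since dodecyl-PEI can self-associate. Fix the readout time and gating too.

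Before the handover, have all three of you transfect the same plate on two or three days, alongside a commercial reagent such as MessengerMAX. Differences between people point to mixing, while both reagents drifting together points to cells or RNA. Agreement within about ten percentage points is a reasonable goal.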